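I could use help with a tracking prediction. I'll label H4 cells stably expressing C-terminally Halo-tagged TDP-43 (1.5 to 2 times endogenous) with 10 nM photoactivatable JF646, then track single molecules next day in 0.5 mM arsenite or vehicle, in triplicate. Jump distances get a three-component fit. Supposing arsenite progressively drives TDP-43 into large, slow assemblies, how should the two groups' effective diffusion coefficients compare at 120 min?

Your effective diffusion coefficient is essentially the average of the three fitted coefficients, weighted by their fractions, so it is dominated by how much TDP-43 remains fast. Moving molecules into large assemblies shifts weight towards short jumps and lowers that average. Labelling the day before is fine, because the Halo linkage is covalent, plenty of labelled protein should remain, and sparse photoactivation samples both free and assembled molecules.

The tag deserves some thought, since Halo adds about 33 kDa next to the low-complexity domain that drives self-association. Together with modest overexpression, it could shift baseline mobility or the readiness to assemble. However, both groups carry the same construct, so a constant effect cannot create a difference between them. To change the prediction, the tag would have to almost abolish recruitment into assemblies, or itself cause arsenite-dependent slowing. Halo is monomeric and soluble, and the fusion retains its RNA-binding and self-association domains, so an effect on the size of the response is far more plausible than either. An N-terminal fusion would help you extend the result to untagged protein, but this comparison doesn't depend on it.

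Tracking also favours slow molecules, because fast ones blur or leave the focal plane. That lowers the absolute values in both groups, but would hide the change only if you missed nearly all the mobile molecules. With exposures of a few to ten milliseconds and sparse activation, a protein of this size should be readily trackable.

At 120 min, I expect a clearly lower effective diffusion coefficient in arsenite than in time-matched vehicle, which should stay near its starting value. The fit should show a smaller fast fraction and a larger slow or immobile fraction. The size of the drop depends on how much protein is recruited: halving the mobile fractions at unchanged speeds would roughly halve the effective coefficient.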